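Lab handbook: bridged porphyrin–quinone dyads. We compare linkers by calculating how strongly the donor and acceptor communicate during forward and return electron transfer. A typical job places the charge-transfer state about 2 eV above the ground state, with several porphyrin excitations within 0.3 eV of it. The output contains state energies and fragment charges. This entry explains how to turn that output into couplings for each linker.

1. Diagonalize the donor-minus-acceptor charge matrix over all low-lying states, including the ground state. Pairwise fragment charge difference can inflate recombination couplings 30- to 100-fold, probably because the gap multiplies mixing errors. Separation couplings shift within about threefold either way.
2. Transform the Hamiltonian likewise and rediagonalize within the neutral and charge-transfer blocks, leaving the couplings between blocks. Do this even for fairly pure states, since purity guarantees nothing.
3. Add states until the couplings settle, then compare with pairwise values. Results differ among labs, so check each dyad.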